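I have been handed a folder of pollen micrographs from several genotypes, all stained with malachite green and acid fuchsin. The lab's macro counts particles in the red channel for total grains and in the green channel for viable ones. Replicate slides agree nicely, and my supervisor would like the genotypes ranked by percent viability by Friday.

Before ranking anything, I should look for small fuchsin-stained blobs on viable grains. Some genotypes carry these, probably expelled cytoplasm, and they register only in green. A shared low size cutoff would count them and inflate every replicate alike, so agreement cannot reassure me.

I need two minimum areas. Red goes below the smallest aborted grain, preserving the total. Green goes just below the smallest viable grain of any genotype, excluding the smaller blobs. How much this helps is not well measured, so I will compare both settings with hand counts for each genotype.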